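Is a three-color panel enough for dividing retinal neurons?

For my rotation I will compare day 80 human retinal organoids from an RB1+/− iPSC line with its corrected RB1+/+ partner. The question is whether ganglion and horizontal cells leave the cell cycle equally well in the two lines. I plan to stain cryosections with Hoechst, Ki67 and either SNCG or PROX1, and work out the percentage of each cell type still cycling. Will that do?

Pairing one lineage marker with Ki67 is the standard approach, and its weakness is that it trusts a single protein to identify a cell. That fails in RB1-null retinal organoids, where proliferating cone precursors express SNCG and PROX1 and get counted as neurons. In those cultures you have to read a cone marker in the same cell and tally the cone-positive cells separately.

Your line, however, keeps one working copy of RB1. Heterozygous organoids do not develop the excess of cycling SNCG+ and PROX1+ cells, so three colors suit both sides of your comparison.

Stain the two lines together and image them with the same settings. With the genotypes hidden, use Hoechst to pick out individual cells, mark those positive for SNCG or PROX1, and then record Ki67 in each. For each marker, divide the number of cells positive for both it and Ki67 by the total positive for that marker. Calculate one value per organoid and compare those between lines. Go ahead with the panel you have.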